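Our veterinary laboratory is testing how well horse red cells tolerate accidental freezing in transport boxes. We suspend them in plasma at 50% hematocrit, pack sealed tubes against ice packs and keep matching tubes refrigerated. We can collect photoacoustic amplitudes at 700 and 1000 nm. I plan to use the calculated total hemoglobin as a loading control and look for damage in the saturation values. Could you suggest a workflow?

Make that calculated total your damage readout. Even in a sealed tube, near-infrared amplitude from concentrated blood can fall as cells burst, with apparent hemoglobin following the surviving cell fraction. Using it as a loading control would divide away your answer, while saturation typically shifts only a few points.

The evidence is slim and may not transfer to horses, so calibrate for each animal.

1. Spin an undamaged sample for its hematocrit, H0.
2. Combine undamaged suspension with its fully lysed, clarified counterpart to give 0, 10, 20 and 30% lysis. Verify chemically that hemoglobin content matches.
3. Measure replicates at the same temperature and geometry, correcting amplitudes for fluence and gain.
4. Use the extinction coefficients to solve P = εHb·a + εHbO2·b at both wavelengths, then add a and b to get T.
5. Against the undamaged value T0, estimate lysis as 1 − T/T0 and surviving hematocrit as H0·T/T0.
6. Correct lysis using your standard curve.

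Slight injury may escape detection, and damage beyond 30% needs further calibration.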